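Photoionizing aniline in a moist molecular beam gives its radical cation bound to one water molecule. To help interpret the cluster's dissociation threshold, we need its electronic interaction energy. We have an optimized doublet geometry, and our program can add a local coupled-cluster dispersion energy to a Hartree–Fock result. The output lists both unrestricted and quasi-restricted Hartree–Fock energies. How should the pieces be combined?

The usual approach takes everything from quasi-restricted orbitals (QROs), but this imposes on the Hartree–Fock term a restriction that only dispersion needs. For aromatic radical cations with water, that can add over half a kcal/mol of error.

Binding arises from mean-field attraction and repulsion plus correlation. HFLD keeps only the dispersive correlation, so ΔE_int = ΔE_ref + E_disp. Because E_disp barely depends on the determinant, the choice matters mainly in ΔE_ref, which we are free to take from unrestricted Hartree–Fock (UHF):

ΔE_int = E_UHF(complex) − E_UHF(cation) − E_UHF(water) + E_disp(QRO).

Evaluate all three UHF energies in the basis of the complex. UHF's advantage may come from spin polarization, although that is unproven. Its poor showing in MP2 does not carry over here.

Then inspect ⟨S²⟩ for the complex and the cation. If either exceeds 0.75 by more than roughly 0.2, which is only a warning level, also compute QRO and restricted open-shell totals. Check the result against DLPNO-CCSD(T), especially if they disagree.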